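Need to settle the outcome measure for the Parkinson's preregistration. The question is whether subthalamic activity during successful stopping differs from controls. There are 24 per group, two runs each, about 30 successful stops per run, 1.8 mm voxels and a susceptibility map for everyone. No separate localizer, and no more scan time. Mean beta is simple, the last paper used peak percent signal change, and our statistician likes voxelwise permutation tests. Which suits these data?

Use mean beta within an individually defined subthalamic nucleus (STN) mask. With about 60 successful stops each and only a few dozen voxels per side at most, averaging gives the steadiest estimate. Peaks are inflated by noise, which may differ between groups, and voxelwise tests depend on near-perfect alignment of a tiny structure.

Draw the masks on the susceptibility maps, blind to group, register them to the functional images and extract unsmoothed data to limit contamination from the substantia nigra. Preregister successful stop minus correct go, averaged across runs, with failed stops and go errors modelled separately. I would average both sides, unless your hypothesis specifically concerns the right STN.

The outline may affect patients and controls unequally, so preregister a sensitivity analysis changing only the mask to a common STN atlas. Subtract each person's atlas value from their hand-drawn value and compare those differences between groups. Claim a Parkinson's effect firmly only if its direction and rough size hold with both masks.

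Your statistician can still use permutations on the mean beta: a two-sided group test with 10,000 permutations, adjusting for age and mean framewise displacement. List voxelwise analysis and successful versus failed stopping as secondary, and report mean percent signal change for a rough comparison with earlier work.

Fix medication state and exclusions now too, for example fewer than 20 usable successful stops or stopping success outside 25 to 75%. With 24 per group you have 80% power for a d of about 0.83, so commit to reporting the confidence interval, as a null result will leave moderate differences open.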